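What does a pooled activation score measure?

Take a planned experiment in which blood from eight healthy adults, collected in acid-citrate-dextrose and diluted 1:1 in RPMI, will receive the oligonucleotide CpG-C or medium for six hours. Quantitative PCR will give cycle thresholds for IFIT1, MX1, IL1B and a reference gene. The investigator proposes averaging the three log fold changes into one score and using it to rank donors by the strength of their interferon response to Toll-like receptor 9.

Each PCR cycle roughly doubles the product. With ΔCt defined as target minus reference cycle threshold, a gene's log2 induction is therefore

L = ΔCt(medium) − ΔCt(stimulated).

Define the interferon score as I = [L(IFIT1) + L(MX1)]/2 and the inflammatory score as F = L(IL1B). The proposed average is then (2I + F)/3, which can be positive when I is zero.

That case matters here. CpG-C induces interferon genes in isolated mononuclear cells, but in healthy adult blood under these conditions it induces mainly inflammatory genes, with no evident interferon signature. The average then reduces to about F/3 and ranks donors by inflammation.

Keep I and F separate. Since the outcome varies between laboratories, first measure both in blood and matched mononuclear cells from two or three donors, using three doses, medium and the small-molecule agonist R848. A score of 1 marks a twofold rise. Exclude endotoxin before crediting F to CpG-C.

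Provided R848 reaches I ≥ 1 in blood, rank donors by I at a CpG-C dose that also does. If CpG-C reaches that threshold only in isolated cells, try those first for the ranking.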